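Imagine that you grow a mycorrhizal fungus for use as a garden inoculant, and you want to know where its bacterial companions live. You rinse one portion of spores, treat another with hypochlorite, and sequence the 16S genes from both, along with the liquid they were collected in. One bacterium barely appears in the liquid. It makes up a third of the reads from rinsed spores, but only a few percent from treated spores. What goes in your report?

Give both figures and write "closely associated, location unresolved." You may want to say that it sits on the spore wall, and it might. But a bacterium living inside cells can fade this much too. Perhaps bleach damages its DNA within the host, or perhaps it has an abundant stage outside. That warning rests on limited evidence from algae, so check your own fungus. Hybridize a specific fluorescent probe, run an antisense control, and inspect confocal stacks from the side to see whether the signal lies within the wall.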